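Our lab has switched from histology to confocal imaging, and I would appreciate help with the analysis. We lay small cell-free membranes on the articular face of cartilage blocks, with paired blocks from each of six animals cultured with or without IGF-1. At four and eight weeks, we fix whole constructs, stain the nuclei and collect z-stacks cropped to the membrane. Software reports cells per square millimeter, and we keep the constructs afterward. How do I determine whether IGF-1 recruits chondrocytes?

Put the constructs back under the microscope, because your crop omits the likely source of the cells. Weeks of culture erode the articular face, apparently releasing chondrocytes onto nearby material. If IGF-1 limits that damage, untreated membranes could collect more cells without any greater attraction, whichever instrument counts them.

Cut vertical slices through membrane and cartilage, and tile across their full width. In each coded image, count membrane cells and classify the cartilage surface: 0 when smooth, 1 when its fine outer lamina splendens is missing, 2 when moderately eroded, 3 when wholly gone. Image fresh blocks for reference, and use conventional sections if that layer is unresolved.

Chart both measures per block by treatment and week. Give the plain within-animal difference, plus a comparison at similar erosion and time if the grades overlap enough. Higher density without worse erosion favors recruitment, possibly helped by cell division. Lower density over smoother cartilage suggests protection, leaving attraction undecided.

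Experience elsewhere is mixed and this adjustment is unvalidated, so check whether density tracks erosion in your six animals.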